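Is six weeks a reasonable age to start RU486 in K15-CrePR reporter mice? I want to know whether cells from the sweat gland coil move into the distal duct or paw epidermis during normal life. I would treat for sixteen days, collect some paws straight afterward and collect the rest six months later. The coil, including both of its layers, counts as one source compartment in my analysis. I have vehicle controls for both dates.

You are treating the whole coil as one source, so your adult schedule is appropriate.

Induction age becomes a problem when someone needs to attribute descendants specifically to luminal cells. In adults, K15-CrePR also marks long-lived myoepithelial cells, which can later be mistaken for luminal offspring. That kind of experiment calls for dosing on postnatal days 5 through 9 and letting the mice age. In yours, a marked cell in either layer belongs to the intended starting population.

Go ahead with sixteen days of RU486 from six weeks of age. Coil labeling should last through your chase. Score coil, distal duct and epidermis separately at both dates, and compare each with its age-matched vehicle control, keeping those animals housed apart. Labeling patterns differ somewhat among laboratories, so use your first collection to confirm that the coil is marked and that the distal duct and epidermis start at background. Report your conclusions for the coil as a whole, since this design cannot identify which layer produced a cell.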